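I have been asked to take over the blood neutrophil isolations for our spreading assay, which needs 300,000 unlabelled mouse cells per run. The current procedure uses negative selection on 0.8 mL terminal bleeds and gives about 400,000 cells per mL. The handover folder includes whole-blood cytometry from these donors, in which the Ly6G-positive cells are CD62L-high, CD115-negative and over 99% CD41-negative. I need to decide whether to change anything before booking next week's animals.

My first thought is whether the kit is losing cells that I could save. That happens when mouse neutrophils carry bound platelets, probably because the aggregates leave with the unwanted fraction. Gentle centrifugation cannot separate them, so in that situation I would consider depleting the donors' platelets before collection.

But bound platelets would make the neutrophils stain for CD41, and fewer than 1% of ours do. It matters that this was measured in whole blood. A clean result after selection could simply mean that the aggregates had already been discarded, whereas a clean result beforehand means that there were hardly any to lose. An antibody injection would add a procedure and a bleeding risk with nothing to gain.

I will therefore keep the existing procedure and use untreated mice. Each should supply 400,000 × 0.8 = 320,000 cells, so one donor covers a run with a slim margin. I will book one per run, keep a reserve available, and do the usual counts and checks of purity and viability.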